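Anyone cloning environmental DNA naturally assumes that one clone holds one insert. Yet it can hold two, separated by identical vector copies. Short-read assembly folds those copies into one, and unrelated genes seem to belong together.

Likewise, someone sizing purified gene delivery vectors expects individual particles. In plain buffer they stick together, probably through surface sugars, and light scattering reports each aggregate as a single oversized particle. In both cases, several have been mistaken for one.

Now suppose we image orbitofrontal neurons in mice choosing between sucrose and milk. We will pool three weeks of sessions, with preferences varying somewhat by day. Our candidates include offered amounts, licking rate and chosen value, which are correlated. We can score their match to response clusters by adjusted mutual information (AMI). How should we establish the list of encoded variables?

Again we must count close neighbours, and any we can't distinguish will share one entry. A cluster is our clone or aggregate, possibly holding several variables. In pooled macaque recordings, the AMI maximum tends to undercount, probably in part because correlation and session variation merge clusters. For mice this is a suspicion, but we could lose a real signal.

So decide the length of the list separately from its membership. Simulate known variables with your own correlations, noise and daily variation, and see how many AMI recovers. Cross-check the real count by regression, adding variables while each explains at least another 5% of responses. Then report AMI's best subset at that size.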